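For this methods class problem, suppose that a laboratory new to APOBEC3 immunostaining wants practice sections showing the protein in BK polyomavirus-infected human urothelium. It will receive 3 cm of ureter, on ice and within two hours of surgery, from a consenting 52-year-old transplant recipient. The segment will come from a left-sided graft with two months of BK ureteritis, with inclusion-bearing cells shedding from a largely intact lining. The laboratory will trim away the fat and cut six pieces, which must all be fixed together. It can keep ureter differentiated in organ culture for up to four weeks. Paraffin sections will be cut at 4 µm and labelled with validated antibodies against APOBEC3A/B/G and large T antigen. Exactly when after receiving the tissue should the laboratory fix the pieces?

Is there anything to gain by waiting? Prompt fixation best preserves a surgical specimen, but all six pieces must be committed together, so I should ask whether the desired protein is likely to be present on arrival.

Does the infection need time to develop? That would matter if healthy ureter were being infected in culture, where viral protein expression and the host response take time. This graft has had BK ureteritis for two months, and inclusion-bearing cells show that infection has already reached its late productive stage.

Could the APOBEC3 response have come and gone? Continued shedding suggests ongoing rounds of infection, with cells at different stages. Large T antigen promotes APOBEC3B expression, and local interferon signalling may add APOBEC3A and APOBEC3G. The abundance has not been measured in this specimen, but the stimulus is present and the antibody recognises all three. Its inability to distinguish them does not matter for practice sections.

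Might the infected cells all have fallen off? The lining is largely intact and is still supplying them, so that seems unlikely. Infection could be patchy, but six pieces sample the segment, and large T staining will locate infected areas.

Could transport have erased the signal, making a recovery period useful? Up to two hours on ice should preserve existing protein, because cooling slows its turnover. I see no reason to expect that it needs replenishing.

Would culture nevertheless improve the sections? Being able to maintain differentiation for four weeks does not show that staining would increase. Waiting would risk losing infected cells through shedding or lysis, without supplying anything this tissue evidently lacks.

When would I fix it, then? I would fix all six pieces immediately on the day of receipt, as soon as trimming and cutting are finished, within about 30 minutes of arrival and with no organ culture. I am confident in that timing, and reasonably confident that the sections will show patches of large T-positive urothelium with APOBEC3 staining in or around them.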